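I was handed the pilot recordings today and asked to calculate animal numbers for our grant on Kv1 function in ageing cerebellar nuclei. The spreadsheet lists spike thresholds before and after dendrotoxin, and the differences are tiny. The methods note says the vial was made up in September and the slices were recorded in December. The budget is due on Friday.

Normally I would feed the pilot difference into a power calculation, but weakened toxin would shrink that difference and inflate our animal numbers. Frozen aliquots may deteriorate within weeks. Four weeks is only a tentative limit, so I'll try a leftover tube on the pilot rig and look for increased spontaneous inhibitory currents in Purkinje cells. No response means a new pilot with fresh stock. I also need thresholds measured with interspike voltage held at baseline by steady current, or depolarization could swallow the expected 1.5 to 4 mV fall.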